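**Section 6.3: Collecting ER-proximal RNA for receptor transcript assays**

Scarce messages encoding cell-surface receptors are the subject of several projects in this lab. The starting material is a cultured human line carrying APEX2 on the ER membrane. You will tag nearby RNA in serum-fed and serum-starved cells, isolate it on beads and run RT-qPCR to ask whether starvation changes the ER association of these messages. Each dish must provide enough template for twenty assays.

1. **Incubate cells at about 90% confluence with 5 mM biotin-aniline for 30 minutes at 37°C.** This choice matters most. The familiar 0.5 mM biotin-phenol limits RNA yield at the ER of human cells, and 5 mM biotin-phenol adds substantial off-target RNA. Concentrated biotin-aniline gives more template while keeping specificity largely intact.
2. **Apply 1 mM hydrogen peroxide for 10 seconds.** Continuing for a minute gains little.
3. **Rinse three times with 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox.** These stop the reaction.
4. **Extract at once with TRIzol, treat with DNase I (37°C, 30 minutes) and purify.** Residual DNA interferes with qPCR.
5. **Bind for 40–50 minutes to blocked streptavidin beads, using 10 µL per 50 µg RNA.** Blocking reduces nonspecific sticking.
6. **Wash with 1 M NaCl buffer, 4 M urea/0.1% SDS, then PBS.** This removes untagged RNA.
7. **Elute in 95% formamide, 10 mM EDTA and 1.5 mM biotin, for 5 minutes each at 50°C and 90°C.** This buffer inhibits enzymes, so repurify the RNA before starting the receptor assays.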